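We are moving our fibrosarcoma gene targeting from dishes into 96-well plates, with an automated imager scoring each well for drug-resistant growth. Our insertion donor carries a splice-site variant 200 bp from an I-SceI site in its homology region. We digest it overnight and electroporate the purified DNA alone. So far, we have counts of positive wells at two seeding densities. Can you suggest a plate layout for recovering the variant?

Fix the donor first, because wells share the same delivery problem as dishes. Digesting beforehand can reduce resistant clones roughly threefold relative to intracellular cleavage, and may leave you without targeted ones.

1. Relocate the site about 1 kb from the variant, with homology on either side, since close edits tend to disappear.
2. Pulse 10 micrograms of undigested donor with about 13 micrograms of nuclear-localized I-SceI plasmid in 0.8 mL.
3. Support for this approach is limited to one locus and protocol, so include digested and nuclease-free circular controls, balancing DNA with empty vector.
4. Seed several densities under selection, plus unselected plates at about one cell per well.
5. For each plate, calculate clones per cell as −ln(fraction of empty wells) / cells seeded per well. Divide the selected value by the unselected value to get integration frequency.
6. Aim for about 0.3 resistant clones per well, and budget for screening thousands of clones.
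7. Confirm both junctions and the variant, counterselect to resolve the duplication, and resequence.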